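A cell biologist naturally assumes that blocking an enzyme leaves its abundance alone. Yet CHIR99021 can, for unknown reasons, reduce the amount of its target, GSK3β. The ratio of phosphorylated to total enzyme then increases even if the phosphorylated amount is constant. Any index built from two quantities can be driven by the one presumed fixed.

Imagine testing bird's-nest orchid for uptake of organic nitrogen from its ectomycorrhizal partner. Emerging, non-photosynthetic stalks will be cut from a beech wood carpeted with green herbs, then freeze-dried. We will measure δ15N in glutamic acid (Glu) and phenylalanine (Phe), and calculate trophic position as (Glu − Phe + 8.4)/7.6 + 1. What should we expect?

A consumer of fungus ought to score 3 or more, but only if Phe, the counterpart of total enzyme, passes through unchanged. In fungus-fed plants it does not. A small body of evidence puts it 11–20‰ above the fungus, probably because of deamination, with Glu nearly level. Expect a trophic position around or below 1, easily mistaken for proof of inorganic nutrition.

To answer the question, give each amino acid its own comparison. Add several autotrophs from each replicate 2 × 2 m plot, and obtain fungal tissue or, failing that, heavily colonised roots. Rough guides for enrichment over the autotrophs are 14‰ for Glu and 16‰ for Phe. Fungal supply is supported when both lie well beyond the neighbours' scatter, and the stalk exceeds the fungus more in Phe than in Glu.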